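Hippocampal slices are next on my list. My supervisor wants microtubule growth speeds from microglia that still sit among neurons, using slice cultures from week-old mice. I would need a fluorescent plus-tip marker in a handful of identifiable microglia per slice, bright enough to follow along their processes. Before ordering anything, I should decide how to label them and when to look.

I shouldn't dismiss ordinary AAV as slow or ineffective. In dissociated neonatal mouse microglia with serum and CSF-1, single-stranded AAV-DJ gives trackable comets in two days, though labs report differing outcomes. I must treat slices as untested, and CBh isn't microglia-specific, so I'll need a microglial counterstain.

I'll scale up only on seeing trackable comets in healthy, unactivated microglia. My pilot will use CBh-driven plus-tip eGFP in AAV-DJ, at doses bracketing an estimated 5 × 10^4 genomes per cell, imaged at 48 hours beside untreated and LPS-treated slices.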